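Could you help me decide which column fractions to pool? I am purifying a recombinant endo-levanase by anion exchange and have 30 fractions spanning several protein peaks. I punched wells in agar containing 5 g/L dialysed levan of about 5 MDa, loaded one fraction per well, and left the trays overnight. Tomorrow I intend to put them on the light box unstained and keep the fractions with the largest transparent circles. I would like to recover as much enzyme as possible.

Levan agar can become more opaque when its polymer is partly cut, and this happens without any cells present. Concentrated enzyme can give a transparent centre with a cloudy rim, while less digestion probably gives cloudiness alone. Pooling only the transparent wells could therefore send useful enzyme down the sink.

1. Keep every fraction cold until you have confirmed where the activity is. Set up wells of column buffer and, if you have some, about 20 µg of previously purified enzyme.
2. Note cloudy and transparent zones separately for each well. Any fraction giving either change relative to buffer stays in the running.
3. Take small plugs beside the well, inside each zone, at its edge and far away, plus one beside the buffer well. Melt them at 100°C.
4. Load 0.5 µL of each on a silica thin-layer plate, with levan, fructose, sucrose, 1-kestose and nystose as markers.
5. Run the plate twice in chloroform, methanol and water (90:65:15 by volume) in a fume hood.
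6. Dip it in water-saturated butanol with 3% urea and 1 M phosphoric acid, and heat for 10 minutes at 120°C.
7. Look for a ladder of oligosaccharides that the buffer and distant plugs lack, which supports endo-cleavage. Uncut levan will not migrate. Fructose alone points towards exo-activity, but extended endo-digestion also builds up fructose and disaccharide, so follow ambiguous fractions over time in liquid.
8. Measure initial reducing-sugar release for the confirmed fractions and their neighbours. Pool on those rates and on purity.

These appearances have been described for only one enzyme with one levan, and neither zone width nor the dose needed for clearing has been calibrated. A dilution series of one active fraction, checked by chromatography, will show how your own trays behave.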